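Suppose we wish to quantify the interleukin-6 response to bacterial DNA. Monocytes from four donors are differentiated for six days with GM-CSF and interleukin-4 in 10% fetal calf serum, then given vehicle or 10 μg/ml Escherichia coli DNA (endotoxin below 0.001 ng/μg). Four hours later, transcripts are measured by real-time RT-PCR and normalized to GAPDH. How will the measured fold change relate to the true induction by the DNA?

Six days in GM-CSF and interleukin-4 produces immature dendritic cells. For each donor, we subtract the GAPDH threshold cycle from the interleukin-6 threshold cycle, then take the difference between treated and vehicle wells. With amplification efficiencies near 100%, the fold change is 2 raised to the power −ΔΔCt. Four hours is a suitable time to detect this early transcript, and GAPDH should move little over that interval.

Because the DNA comes from E. coli, we should ask whether endotoxin could supply the signal. These cells do respond to lipopolysaccharide through TLR4, and serum provides accessory proteins that help them detect it. The question is therefore one of dose. At 10 μg/ml DNA and less than 0.001 ng endotoxin per μg, the culture receives less than 0.01 ng/ml, or 10 pg/ml.

That upper limit is roughly a thousand to ten thousand times below the 10 to 100 ng/ml normally used to activate these cells. Fresh monocytes can respond to very small amounts, but differentiation with interleukin-4 removes most of their surface CD14 and makes them less sensitive. Appreciable responses generally need roughly 0.1 ng/ml or more, so the residual endotoxin should contribute little. Purification thorough enough to reach this level also makes substantial carryover of other cell envelope material unlikely.

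The true induction need not be large, since human monocyte-derived dendritic cells express little TLR9, and donors will differ. A modest reading would thus reflect the biology of the cells. Pairing each treated sample with its own vehicle control accounts for baseline differences, and the four results are best averaged on a logarithmic scale.

The measured fold change should approximate the true induction of interleukin-6 mRNA by the DNA at four hours, within ordinary PCR error.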